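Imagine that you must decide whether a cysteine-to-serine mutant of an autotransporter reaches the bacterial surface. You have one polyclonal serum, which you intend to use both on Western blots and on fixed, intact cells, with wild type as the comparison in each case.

**What would a quick reading of dark cells and a normal blot get wrong?** It would treat failed export as proven. Shigella flexneri IcsA with either paired cysteine changed to serine gives that pattern with one serum despite being exported.

**What should you test next?** Compare intact mutant and wild-type cells with and without proteinase K by blotting. A protease-sensitive periplasmic protein must survive.

**What settles the case?** Look for shed passenger domain or surface staining through a tag. If either accompanies digestion like wild type, call your mutant exported.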